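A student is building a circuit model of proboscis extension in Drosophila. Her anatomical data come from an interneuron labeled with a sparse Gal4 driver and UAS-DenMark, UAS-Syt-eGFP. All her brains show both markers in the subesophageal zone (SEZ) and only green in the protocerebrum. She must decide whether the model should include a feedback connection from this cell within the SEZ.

1. Do the images justify that connection?

They do not yet. The reporter can stain the SEZ aberrantly even with sparse drivers, and every replicate carries it.

2. What should she do first?

Because evidence for the artifact is limited, she should cross her own stock to flies lacking Gal4, then stain and image the offspring identically alongside experimental brains.

3. How does the outcome guide her model?

Puncta that follow the cell's branches and clearly exceed control variation support local output. If controls look the same, the connection remains hypothetical, though not excluded.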